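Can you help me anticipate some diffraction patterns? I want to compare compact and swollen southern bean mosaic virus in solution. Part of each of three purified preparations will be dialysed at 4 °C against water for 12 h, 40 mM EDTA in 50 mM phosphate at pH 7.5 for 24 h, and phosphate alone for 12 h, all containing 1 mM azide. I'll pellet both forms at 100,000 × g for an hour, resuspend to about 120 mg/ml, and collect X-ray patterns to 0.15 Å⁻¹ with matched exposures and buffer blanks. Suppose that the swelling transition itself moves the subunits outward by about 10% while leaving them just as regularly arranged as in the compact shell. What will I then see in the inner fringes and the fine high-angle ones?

The detail that stands out is that the swollen particles are pelleted and concentrated after losing the divalent cations that brace the shell. If that broke or distorted many of them, the fine fringes would fade even though swelling itself preserved order. However, swollen southern bean mosaic virus still sediments as an intact particle, and cold, moderate-strength phosphate and an hour's spin are mild conditions. The final dialysis should not reverse the swelling either, since the pH stays at 7.5 and no calcium or magnesium is restored. At 120 mg/ml the particles occupy roughly 15–20% of the volume, so interference between them mainly affects the very lowest angles.

You should therefore see clear inner fringes in both patterns, with the swollen ones shifted towards the origin. A 10% expansion puts corresponding features at about 0.91 times their compact positions. For a diameter growing from roughly 290 to 320 Å, the fringe spacing falls from roughly 0.0034 to 0.0031 Å⁻¹ in units of 1/d. Relative heights may change as the RNA redistributes.

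The fine high-angle fringes should persist with broadly comparable contrast, because equally regular subunits still interfere coherently. Their positions and intensities will change, but they won't be an exact rescaled copy, since the subunits move apart without growing. If your limit is 1/d, about 7 Å resolution, the broad envelope from the protein fold will stay nearly in place beneath that altered fine structure.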